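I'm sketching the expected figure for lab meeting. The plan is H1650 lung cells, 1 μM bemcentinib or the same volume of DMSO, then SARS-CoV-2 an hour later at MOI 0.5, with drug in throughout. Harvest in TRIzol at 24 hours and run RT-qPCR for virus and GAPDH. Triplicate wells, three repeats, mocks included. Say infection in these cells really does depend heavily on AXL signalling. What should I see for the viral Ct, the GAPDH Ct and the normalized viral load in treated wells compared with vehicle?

I'll follow the viral RNA from the inoculum. Some virus stays in the medium, some sticks to cells, and some enters and replicates. TRIzol recovers leftover input along with new RNA, so input sets a floor under the treated signal. It would hide inhibition only if replication barely exceeded it. With productive infection for 24 hours, I'd expect at most some compression of the difference, and washing before lysis helps.

Could the RNA fall because the drug damages cells? A day at 1 μM is generally tolerated, with toxicity more typical at several micromolar. Losing half the cells would delay GAPDH by about one cycle, and normalization would largely correct for that loss. Damage sufficient to mimic strong inhibition seems unlikely and should show in drug-treated mocks. Bemcentinib can also accumulate in acidic compartments and affect entry independently of AXL, but that would push in the same direction, limiting proof of mechanism without changing my prediction.

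Given strong AXL dependence, I'd draw a higher viral Ct in treated wells, an essentially unchanged GAPDH Ct and a much lower normalized load. As a rough illustration, a shift of two to four cycles leaves 25% to 6% of vehicle. Mocks should show normal GAPDH and no meaningful viral signal.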